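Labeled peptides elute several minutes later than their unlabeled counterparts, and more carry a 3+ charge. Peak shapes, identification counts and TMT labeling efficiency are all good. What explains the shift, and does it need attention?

Both changes are normal effects of TMT labeling, and with good peak shapes, identifications and labeling efficiency, nothing needs fixing.

The later elution comes from added hydrophobicity. Labeling replaces the small, polar amines at the N-terminus and on lysines with a much bulkier organic group, so peptides bind C18 more strongly. Several minutes is typical, depending on your gradient. Peptides ending in lysine carry two tags and usually move more than those ending in arginine, and TMTpro generally shifts them further than the original TMT.

The higher charge comes from the tag's tertiary amine, which holds a proton readily during electrospray. Each labeled amine is therefore replaced by a site with greater gas-phase basicity, and the larger peptide accommodates an extra charge more easily. Some peptides that were mainly 2+ now appear as 3+.

If your method was built for unlabeled samples, a few optional adjustments may gain some coverage:

- If peptides are still eluting as the wash begins, raise the end of the gradient by about 3 to 5 percentage points of solvent B. If the start is empty, shorten it.
- Include charges 2+ through 5+ in precursor selection. Selecting only one charge state per peptide avoids spending time sequencing it twice.
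- Rebuild scheduled windows and inclusion lists from labeled runs, since a single time offset won't fit every peptide.
- If your search uses predicted retention times or spectra, choose a model that supports your tag.

Quantification is unaffected by the shift, because the channels of a standard TMT set coelute and share the same charge distribution. Keep one of these runs as your labeled reference, and investigate only if retention drifts between labeled runs or identifications fall. Otherwise, carry on with your samples.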